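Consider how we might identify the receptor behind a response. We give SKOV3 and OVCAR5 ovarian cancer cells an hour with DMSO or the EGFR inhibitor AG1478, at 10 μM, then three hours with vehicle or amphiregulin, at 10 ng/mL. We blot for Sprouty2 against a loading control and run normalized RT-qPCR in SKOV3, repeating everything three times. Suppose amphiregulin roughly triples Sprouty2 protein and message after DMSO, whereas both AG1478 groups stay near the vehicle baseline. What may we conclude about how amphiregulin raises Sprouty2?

Assigning a response to a receptor with an inhibitor works best in cells dominated by that receptor, at a dose that spares related kinases. AG1478 inhibits purified EGFR at nanomolar concentrations, so 10 μM is generous and may also inhibit HER2 and other kinases. That deserves attention because SKOV3 strongly overexpresses HER2, unlike a simple EGFR-dominated model.

For this to overturn the assignment, however, amphiregulin would have to act through another receptor that the drug also blocks, bypassing EGFR. Amphiregulin is an EGFR-selective ligand, and HER2 does not bind it directly. Any HER2 contribution would most plausibly come through an EGFR–HER2 heterodimer, which still makes EGFR the receiving receptor. The ligand thus supplies specificity that the inhibitor dose alone lacks, and the matching protein result in OVCAR5 makes a peculiarity of SKOV3 less likely.

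The method also assumes that treated cells remain able to express the gene. General toxicity, or shutdown of essential background signalling, could prevent induction without identifying its source. Yet exposure lasts only four hours, and Sprouty2 stays near baseline with inhibitor alone. A broad shutdown severe enough to erase a threefold response would be expected to lower the basal level of such a dynamically regulated transcript as well, so this explanation is unlikely.

The reasonable conclusion is that amphiregulin raises Sprouty2 through EGFR, in a manner requiring receptor kinase activity, in both lines. In SKOV3, the parallel rise in message indicates that increased mRNA probably accounts for much of the protein increase. The data do not distinguish faster transcription from mRNA stabilization, identify the downstream pathway, or exclude HER2 as a partner. EGFR knockdown or a submicromolar inhibitor dose would tighten the assignment, but the straightforward reading stands.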